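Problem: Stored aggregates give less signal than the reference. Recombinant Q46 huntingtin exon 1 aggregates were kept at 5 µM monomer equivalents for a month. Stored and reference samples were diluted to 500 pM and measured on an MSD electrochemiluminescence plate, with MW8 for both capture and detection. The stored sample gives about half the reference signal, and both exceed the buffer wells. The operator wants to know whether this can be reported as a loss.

Diagnosis: Heavy dilution causes trouble when MW8/MW8 is used in TR-FRET. That format has no wash and needs roughly 40 nM aggregate to rise above background. This plate, however, was read by electrochemiluminescence, where aggregates are captured and free label is washed away. Its limit is in the region of 20 pM, so both 500 pM and half of that are comfortably measurable. Keep the dilution and analyze the plate as usual.

1. Confirm that both tubes were resuspended before sampling and diluted identically in buffer containing albumin and Tween-20. Two successive hundredfold steps take 5 µM to 500 pM.
2. Plot the reference dilution series and fit a standard curve. If the plate lacked one, repeat it with twofold standards from about 2 nM to below 20 pM, using the same capture, wash and detection steps.
3. Find the concentration corresponding to the blank mean plus three standard deviations. Limits vary with labeling, reader and aggregate structure, so use your own value to confirm that both samples are well above it.
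4. Inspect uncleaved fusion protein and a cleaved Q16 control at 500 pM. Both should be near blank.
5. Convert the sample signals to concentrations using the curve, and multiply by the dilution factor of 10,000.
6. Divide the stored value by the reference value, and calculate the spread across independently diluted replicates.

If these routine checks pass, report the result as a loss of MW8-detectable aggregate. The assay alone cannot tell whether material dissolved, stuck to the tube or became less accessible to antibody.

There is no reason to repeat the measurement at several hundred nanomolar. On this platform, unaggregated protein begins to register at around 1–20 nM, so loading that much would weaken specificity and could saturate the signal.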